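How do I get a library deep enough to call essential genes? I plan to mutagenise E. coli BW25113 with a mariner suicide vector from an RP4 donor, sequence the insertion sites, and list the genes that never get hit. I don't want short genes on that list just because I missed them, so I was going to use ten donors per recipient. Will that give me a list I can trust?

**Best answer:** That ratio can thin your library, making missed genes look essential. Ordinary suicide vectors lack entry exclusion, the block to repeated mating, so excess donors sharply reduce recoverable recipients, probably by killing them.

Before adding donors, put the RP4 exclusion gene trbK inside the transposon, under the constitutive promoter BBa_J23108. At 10:1, expect roughly thirty times more edited E. coli than without it. Count edited cells per mating, since the edited fraction hides the loss. Colonies can be siblings, so base your essentiality calls on the density of unique insertions.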